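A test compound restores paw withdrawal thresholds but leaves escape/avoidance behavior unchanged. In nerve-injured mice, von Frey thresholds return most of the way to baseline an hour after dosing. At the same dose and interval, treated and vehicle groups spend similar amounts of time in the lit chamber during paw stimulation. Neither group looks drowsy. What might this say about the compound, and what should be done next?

The compound may reduce reflex hypersensitivity without making the stimulation less unpleasant. That is plausible for a drug acting mainly on spinal reflex circuits, but one negative avoidance result doesn't establish it.

First, check that the assay could have detected relief. Injured vehicle mice should shift toward the light over the session and end up there clearly more than shams. If they don't, there was no avoidance to reverse. Check this within each sex before pooling, because females may fail to shift under a protocol that works in males, even when total light time looks similar. Treat the result as inconclusive in any sex whose controls don't shift. Stimulus strength also matters, since a drug can raise thresholds while a stiff filament still hurts. Repeating with a filament just above the injured threshold would test that.

Next, run a rotarod and grip strength test at the same dose and interval. Alert mice can still be weak enough to withdraw poorly, and any impairment calls for a lower dose. Measure thresholds at 60 and 90 minutes too, because the effect could be fading just as avoidance develops.

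Then repeat in fresh animals with shams, injured vehicle controls, two or three doses and a positive control such as gabapentin at 30 mg/kg intraperitoneally. Analyze light time and crossings in five-minute bins.

If gabapentin reduces avoidance and your compound doesn't, despite lasting threshold recovery and normal motor function, the dissociation is credible. Conditioned place preference would then tell you whether it relieves ongoing pain, which neither evoked test measures.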